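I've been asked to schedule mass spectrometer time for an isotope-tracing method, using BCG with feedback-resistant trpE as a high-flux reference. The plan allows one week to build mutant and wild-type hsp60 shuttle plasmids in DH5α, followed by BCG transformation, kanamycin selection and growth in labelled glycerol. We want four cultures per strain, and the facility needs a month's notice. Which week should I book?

Every date hangs on that first week, during which a bacterium that I only want as a DNA copier will also be making an uncontrolled enzyme. A host harmed by its cargo may never form a colony. That kind of delay has no natural end, because each retry meets the same barrier.

Here the copier is DH5α, which recognises hsp60. The very flux that makes the mutant a useful reference probably drains its chorismate or floods it with anthranilate. My schedule would err on the early side, and I could reach the booked session with no reference strain.

Feedback-resistant trpE in this arrangement can yield nothing correct in E. coli even when the wild type goes smoothly. The evidence is narrow, but I can't count on LB or the lack of a partner subunit to protect the timetable.

I'll therefore start by growing BCG for electrocompetent cells. Once they are ready, I'll ligate directionally, desalt the mutant reaction and electroporate it directly, plating everything on 25 µg/mL kanamycin. Colonies need about three weeks. I'll allow roughly another two for junction PCR and for sequencing the promoter and insert from BCG amplicons. When the sequence is confirmed, I'll give the facility its month's notice and expand the verified strain while we wait.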